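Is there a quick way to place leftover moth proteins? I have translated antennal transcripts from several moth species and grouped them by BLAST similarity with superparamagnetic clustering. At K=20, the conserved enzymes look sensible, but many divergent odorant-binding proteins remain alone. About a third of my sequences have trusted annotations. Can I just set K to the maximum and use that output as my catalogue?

That catalogue could place the leftovers well while spoiling your sensible enzyme groups. Raising K adds links throughout the graph, so previously grouped proteins can account for most new mistakes.

Protect them by widening the search gradually. Begin with mutual neighbours at K=2 and heat until all clusters melt. Keep the leaves, which are clusters that dissolve without yielding two or more groups of at least three. Lock those assignments and reduce each leaf to its medoid, the member with the smallest summed distance to the others. Run the medoids and all leftovers at K=6. Repeat the locking and reduction through 20, 64 and all neighbours, judging each medoid by its original placement. Stop when your annotations show that additions are too often wrong.

Expect a modest coverage gain, perhaps several percent over a moderate fixed K. Accuracy may not improve, and locked errors stay locked. The claim about where mistakes arise has had little testing, so also run your proposed setting and count errors separately for proteins retained, gained and dropped relative to K=20.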